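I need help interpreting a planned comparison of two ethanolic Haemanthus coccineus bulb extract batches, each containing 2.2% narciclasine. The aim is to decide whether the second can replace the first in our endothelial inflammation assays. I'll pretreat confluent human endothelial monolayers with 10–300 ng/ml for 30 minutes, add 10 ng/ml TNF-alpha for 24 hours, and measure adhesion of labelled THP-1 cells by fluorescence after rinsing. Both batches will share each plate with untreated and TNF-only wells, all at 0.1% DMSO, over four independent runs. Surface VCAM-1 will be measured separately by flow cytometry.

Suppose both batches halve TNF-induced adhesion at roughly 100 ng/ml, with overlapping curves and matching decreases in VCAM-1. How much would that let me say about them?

TNF makes endothelial cells display adhesion molecules, including VCAM-1, which captures THP-1 cells. Fluorescence after rinsing therefore measures functional activation, and flow cytometry independently measures one of its causes.

Dying endothelium could lower both, so the dose is worth working out. At 2.2%, 100 ng/ml of extract supplies 2.2 ng/ml narciclasine, roughly 7 nM, and your top dose supplies roughly 20 nM. Narciclasine inhibits translation and generally restrains dividing cells at tens of nanomolar, but killing a confluent, resting monolayer within a day should take more. Cell death is an unlikely explanation for halving adhesion at 7 nM, and your comparison of the batches doesn't depend on their mechanism anyway.

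You could say that both batches suppress TNF-induced adhesion and VCAM-1 with comparable potency, within the precision of four runs. Shared plates, matched solvent and agreement across the whole curve make that a sound basis for substituting the second batch at the same concentrations in these assays. Report the ratio of their half-inhibitory concentrations with its confidence interval.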